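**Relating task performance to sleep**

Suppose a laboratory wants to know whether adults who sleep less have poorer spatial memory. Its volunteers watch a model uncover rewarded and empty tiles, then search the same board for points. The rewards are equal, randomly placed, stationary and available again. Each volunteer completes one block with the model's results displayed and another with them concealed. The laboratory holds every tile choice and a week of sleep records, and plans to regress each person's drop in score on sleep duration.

Concealing a demonstration can lead a minority of adults to repeat it exactly, empty tiles included, despite practice and good comprehension. Their scores fall although they retain every location, so the proposed regression could mistake strategy for forgetting.

Classify volunteers first. Within each block, take the trials whose demonstration included an empty tile, and label anyone who reproduced the whole set on at least half a habitual copier. Fit the regression with and without these people, and relate copying itself to sleep. An association that vanishes without them points to that subgroup, although this descriptive comparison cannot explain why they copy.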